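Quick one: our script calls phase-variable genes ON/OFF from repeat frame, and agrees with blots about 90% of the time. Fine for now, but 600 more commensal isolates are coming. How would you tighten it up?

Start by sorting the current mismatches by gene, tract length and direction, since that shows which fix matters most.

1. Call repeat length from reads spanning both flanks, rather than assemblies. Flag fewer than about 20 reads or under 80% agreement as uncertain or mixed.
2. Translate the whole gene from a curated start, catching other stops, indels and contig breaks. Give promoter repeats separate rules.
3. Report frame and predicted phenotype separately, because gaining or losing even one codon can inactivate some enzymes. Mark untested in-frame lengths unresolved until blotted, and give the ON fraction as a range, without and with them.
4. Check partner genes needed to make the epitope.
5. Freeze the rules, then blot about 60 new isolates across lineages and tract lengths, plus the ambiguous ones, including several per unresolved length.

Take DNA and lysate from the same culture, or real switching will look like script error.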